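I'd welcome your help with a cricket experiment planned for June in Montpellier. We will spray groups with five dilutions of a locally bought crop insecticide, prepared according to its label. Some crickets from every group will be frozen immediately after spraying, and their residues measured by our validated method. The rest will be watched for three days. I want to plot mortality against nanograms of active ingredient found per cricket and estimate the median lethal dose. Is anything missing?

A dose calculated from a label is only as accurate as that label, and in France crop insecticide and fungicide packs assay anywhere from about 25% low to about 40% high. Where a real gap goes into the dose calculation, it shifts the toxicity estimate.

Your doses, however, will come from the crickets frozen straight after spraying. A weaker or stronger bottle would leave less or more residue on them, and your measurements would already include that difference. The label serves only to space the treatments, so you have no need to analyse the bottle.

I would proceed as follows.

1. Prepare the five dilutions from the stated concentration, along with a water control.
2. Assign crickets at random to freezing or observation, and spray them together.
3. Freeze the residue animals at once, and take their mean residue as the dose for that treatment.
4. Fit three-day mortality against those doses, allowing for control deaths.

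Run the experiment as designed, and report the median lethal dose in measured nanograms per cricket.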